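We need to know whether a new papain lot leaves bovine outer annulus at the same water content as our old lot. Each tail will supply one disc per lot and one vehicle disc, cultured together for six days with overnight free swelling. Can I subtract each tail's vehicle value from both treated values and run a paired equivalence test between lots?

You are subtracting a baseline that could change during the experiment, which misleads whenever the conclusion depends on its level. On Western blots, for example, inhibitors can deplete total AKT protein and so exaggerate the phosphorylated fraction.

Likewise, vehicle outer annulus can swell, making papain-treated discs look dehydrated at near-native water content. Labs report mixed results, so anyone claiming dehydration should check against day 0 discs.

Your question, however, is the difference between lots. Both have the same vehicle value subtracted, so it cancels exactly, however much that disc swells. You need no day 0 group for this. Set your equivalence margin beforehand and run the paired test as planned.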